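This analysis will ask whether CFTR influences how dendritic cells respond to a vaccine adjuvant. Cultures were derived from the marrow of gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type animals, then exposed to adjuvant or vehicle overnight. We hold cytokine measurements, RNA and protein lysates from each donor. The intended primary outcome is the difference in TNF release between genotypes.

The FABP-hCFTR designation means these donors carry human CFTR. Although intended for the intestine, it is expressed in their macrophages. That does not establish expression in dendritic cells, so we will determine their status before interpreting cytokines.

Genotyping or mouse-specific primers alone would miss human transcripts. We will therefore assay DNase-treated RNA from the differentiated cultures for both human CFTR and the disrupted region of mouse Cftr. Controls will comprise wild-type cultures, CFTR-expressing human epithelial cells, and reactions omitting reverse transcriptase. Lysates will be probed with an antibody recognizing both species, alongside transgene-free null material if available.

If the mutant cultures lack CFTR from either species and the controls perform properly, the primary comparison will proceed.

If human CFTR is present, similar TNF release will be considered uninformative about whether CFTR is needed, since functional compensation is possible, though unproven. We will then repeat the experiment with transgene-free null donors and wild-type littermates, confirming deficiency again. Enlarging the existing cohort would leave the ambiguity intact.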